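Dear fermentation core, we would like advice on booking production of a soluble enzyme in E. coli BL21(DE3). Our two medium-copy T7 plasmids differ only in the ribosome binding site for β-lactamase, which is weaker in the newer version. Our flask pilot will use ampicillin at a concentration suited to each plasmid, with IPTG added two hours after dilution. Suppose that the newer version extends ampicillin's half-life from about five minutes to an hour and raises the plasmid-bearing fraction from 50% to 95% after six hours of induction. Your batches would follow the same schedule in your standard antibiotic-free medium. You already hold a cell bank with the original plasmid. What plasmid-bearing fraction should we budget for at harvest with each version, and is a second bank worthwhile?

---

At first sight, the newer plasmid wins by preserving ampicillin, so in our antibiotic-free medium both versions should fall to about 50%. But that assumes selection caused the improvement, and the pilot only shows that the two changed together.

Let's follow the drug. With a five-minute half-life, it is effectively gone well before induction, so the original already approximates our conditions. With a one-hour half-life, a quarter remains at induction and less than half a percent at harvest. The weaker plasmid presumably gets a lower dose too. If that were 20 µg/ml, we would have 5 at induction and probably too little to kill an hour later. The newer culture would then hold 95% through about five essentially unselected hours, just when plasmid-free cells have their greatest advantage.

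Could early killing explain that anyway? Removing plasmid-free cells from the inoculum would delay their takeover, so I can't dismiss it. It works best if the seed already contains an appreciable number, though, and medium-copy plasmids are usually fairly stable before induction.

What else could the ribosome binding site change? It reduces the amount of β-lactamase made and exported, with or without antibiotic. Normally that saving would seem too small, since moving the odds from one to nineteen over six hours requires a difference of about 0.5 per hour in net growth. However, I know that in many T7 vectors, transcription reads through the terminator into the β-lactamase gene. Induction could then overload export in already stressed cells, and weaker translation could preserve their viability. I haven't seen your map, but this mechanism would operate throughout the period when the drug is ineffective.

On balance, I modestly favour reduced burden, which would carry over to our medium. I would provisionally budget about 50% for the original and 90% for the newer version, with less confidence in the second figure. Add an antibiotic-free arm for each plasmid to your pilot, and make the second bank if the gap persists, as I expect it will.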